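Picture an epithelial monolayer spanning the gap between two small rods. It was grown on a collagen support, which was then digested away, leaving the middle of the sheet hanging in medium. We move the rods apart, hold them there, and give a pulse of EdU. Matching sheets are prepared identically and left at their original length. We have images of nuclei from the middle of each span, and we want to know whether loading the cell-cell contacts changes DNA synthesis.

Ask first what these cells are holding on to. On a coated rubber membrane, they would be gripping matrix, and stretch could stimulate focal adhesion kinase even with hardly any adhesions in view. That enzyme favors growth and can cover up an inhibitory signal from junctions. In that arrangement, you would inhibit it before and throughout the pull.

But our collagen is gone. The cells we are scoring receive their load from their neighbors, with no substrate pulling on them from below. We can therefore make the straightforward comparison, with no kinase inhibitor.

Count the fraction of EdU-positive nuclei in each sheet. Divide the stretched value by its unstretched match, take the log, and do that for at least four independent preparations. Consistently negative values mean that stretch reduces entry into S phase. To tie the change to adherens junctions, ask whether partial α-catenin depletion weakens it, provided the sheet stays intact.

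And don't assume the sign. Different laboratories get different answers about junctional load, so confirm that your cells lengthen and measure which way they respond.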